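A treatment can ruin much of a specimen and still spare the little that detection requires.

Spiders kept for years in 95% ethanol at room temperature seem hopeless sources of RNA, yet they can yield thousands of coding sequences. Dehydration probably slows decay, and overlapping fragments are enough to reconstruct a sequence.

Likewise, extracting plant cell walls with strong alkali removes the ester groups favoured by the pectin antibody JIM5. The antibody detects pectin there anyway. In spikemosses, whose pectin emerges mainly in alkali for unknown reasons, skipping that test makes pectin look scarce.

The chemistry differs, but in each case presuming a loss hides usable evidence.

**Exercise**

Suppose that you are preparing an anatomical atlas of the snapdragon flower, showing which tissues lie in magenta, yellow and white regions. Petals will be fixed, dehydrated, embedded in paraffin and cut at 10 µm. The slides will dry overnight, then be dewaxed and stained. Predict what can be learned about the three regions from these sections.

**Solution**

Soluble pigments facing solvents invite the same dismissal as RNA facing storage or an antibody's target facing alkali. Answering "anatomy only" would probably underestimate the material, and leave the atlas's colour boundaries to guesswork.

Analogy cannot identify the step at which colour goes. Observation shows that snapdragon's magenta anthocyanin and yellow aurone can remain distinguishable in wax sections, for unknown reasons, and are lost during dewaxing and subsequent processing. Here, therefore, the measurement has a deadline.

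Embed without tracking dye and examine a trial section unstained. Check that white regions are clear and neighbouring sections agree. Photograph each section while it is still in wax, then again after staining, and overlay the images using veins. The same pairing lets you compare pigment with gene expression if a section is hybridized instead.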